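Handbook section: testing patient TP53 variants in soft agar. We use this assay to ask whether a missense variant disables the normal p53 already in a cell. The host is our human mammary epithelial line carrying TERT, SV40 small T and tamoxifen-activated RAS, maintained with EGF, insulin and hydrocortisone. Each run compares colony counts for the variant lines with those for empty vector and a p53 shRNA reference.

1. Expand cells without inducer, then wash in supplement-free medium to limit carryover.
2. Plate in 0.35% agar over a 0.6% base. Put inducer in both layers and the overlay, but omit EGF, insulin and hydrocortisone everywhere. Supplied continuously, they can let vector cells form colonies despite intact p53, making a damaging variant look harmless.
3. Withhold all three for three days. This step matters most, because it suppresses p53-intact colonies, possibly by providing the stress that engages p53.
4. On day 3, feed with inducer and the usual supplement concentrations. Match volumes across wells, since agar dilutes the feed.
5. Give complete medium and fresh inducer every two to three days, and count at about three weeks, allowing survivors time to grow.
6. Report colony formation after transient deprivation, since stress tolerance may contribute.

This schedule rests on knockdown in one mammary system. Before scoring variants, pilot vector and reference cells with continuous and delayed supplements, including uninduced wells. Adopt whichever schedule leaves vector wells sparse and reference wells full.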